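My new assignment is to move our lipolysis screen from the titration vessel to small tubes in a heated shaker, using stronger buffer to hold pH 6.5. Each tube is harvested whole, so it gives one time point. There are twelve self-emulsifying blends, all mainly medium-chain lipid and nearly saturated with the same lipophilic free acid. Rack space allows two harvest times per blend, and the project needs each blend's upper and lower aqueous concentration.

I should harvest one set at the end of dispersion, without enzyme, and the other about 5 minutes into digestion. Changing the hardware doesn't remove the reason for those times. Undigested fine droplets will remain in the supernatant with their drug, giving the likely ceiling. Early digestion can send drug into dense oil and precipitate, and an hour's incubation would let enough return to disguise the floor.

The supporting evidence is narrow, and shaking may shift the timing. I'll first run a representative blend with separate tubes for dispersion and 5, 10, 15, 30 and 60 minutes, then adopt its minimum.

I'll stagger enzyme additions so that every tube gets inhibitor on time. After removing an aliquot for total drug, I'll spin all tubes identically and pipette well above the bottom oil. Percent aqueous is 100 × supernatant / total, corrected for additions, but I'll compare blends by absolute concentration because their loadings differ. Any blend without a near-total high and a clearly lower low gets its own time course.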